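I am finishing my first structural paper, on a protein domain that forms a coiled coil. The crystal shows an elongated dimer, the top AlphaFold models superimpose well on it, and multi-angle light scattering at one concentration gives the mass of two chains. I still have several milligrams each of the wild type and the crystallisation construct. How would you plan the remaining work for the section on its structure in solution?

Most authors would show the overlay beside the mass and stop, which leaves a quite different dimer unexcluded. Each chain might turn back on itself, making a four-helix bundle of equal mass and half the length. Competing packings differ so little in energy that a lattice and a predictor can both miss the solution form.

First, repeat the mass measurement on both proteins across a tenfold dilution series, and find conditions where a single species prevails.

Spend most of your remaining sample on small-angle X-ray scattering with in-line size exclusion (SEC-SAXS). Compare the largest distance in the P(r) distribution with 1.5 Å times the number of helical residues per chain. Next, graph ln(qI) versus q², with I the intensity and q the scattering vector. The gradient is −Rc²/2 in the linear stretch below qRc ≈ 1.3. As a rule of thumb, a cross-sectional radius Rc of 8–9 Å means two helices, while 10–14 Å at half the expected length points to hairpins.

Finally, test complete extended and folded models against the whole profile. Present the better one as a scattering-supported model, whose register still needs crosslinking or mutagenesis.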